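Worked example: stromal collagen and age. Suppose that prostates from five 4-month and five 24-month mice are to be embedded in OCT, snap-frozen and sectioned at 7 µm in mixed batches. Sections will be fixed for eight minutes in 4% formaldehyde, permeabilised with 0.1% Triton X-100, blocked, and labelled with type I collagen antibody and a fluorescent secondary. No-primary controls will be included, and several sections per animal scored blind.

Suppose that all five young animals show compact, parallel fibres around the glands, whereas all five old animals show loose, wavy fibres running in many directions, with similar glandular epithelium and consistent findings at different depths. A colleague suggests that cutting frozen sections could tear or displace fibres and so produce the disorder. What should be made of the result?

The image reflects collagen that has passed through freezing, cutting, fixation and labelling, so the question is whether any step could rearrange it in old animals alone. Freezing can open ice-crystal spaces, and the blade can tear or drag tissue. Once the section adheres to the slide, however, cross-linked fibrillar collagen has little opportunity to move. Brief formaldehyde fixation stabilises it, dilute Triton does not dissolve it, and the antibodies report its position. Uneven labelling could alter brightness, but would hardly turn parallel fibres into wavy ones.

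Cutting damage is therefore the main candidate. It typically produces splits, folds, chatter or displacement related to the blade's direction, and varies between sections. To explain this result, it would have to reorient fibres in many directions, at every depth, in all five old animals, while sparing all five young animals cut in the same batches. It would also have to leave the adjoining, more delicate epithelium looking similar in both groups. Ordinary sectioning damage is very unlikely to do all of that.

A subtler possibility is that old stroma is more fragile and separates more readily under the same blade. This could exaggerate the looseness somewhat, but it would itself require an age-related difference in the tissue. Damage severe enough to create the whole pattern should also leave broken fibre ends and clefts beside the glands, and would not readily produce continuous, wavy fibres.

The result should be accepted as evidence that periglandular type I collagen is less compact and less aligned in the 24-month prostates. The mixed batches, consistency across animals and depths, and similar epithelium make the colleague's explanation improbable. The conclusion concerns fibre organisation, and does not establish a change in total collagen or its cause. Imaging thick, fixed tissue would provide independent confirmation, but is not needed to support this reading.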